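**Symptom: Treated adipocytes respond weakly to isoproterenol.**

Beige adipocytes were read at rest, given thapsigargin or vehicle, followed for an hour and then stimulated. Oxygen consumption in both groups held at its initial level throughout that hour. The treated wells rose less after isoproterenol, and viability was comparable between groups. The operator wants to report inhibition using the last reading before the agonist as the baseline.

**Action:** Proceed with that calculation. A post-drug baseline exaggerates inhibition when thapsigargin has raised resting respiration, because the step to the peak shortens even if the peak stays put. Here the rates before and after the drug are equal, so either baseline gives the same answer.

Subtract the pre-agonist rate from the peak in each group, and report 100 × (1 − mean treated rise / mean vehicle rise) as percent inhibition. The reduction is real and, with viability preserved, is consistent with SERCA dependence.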